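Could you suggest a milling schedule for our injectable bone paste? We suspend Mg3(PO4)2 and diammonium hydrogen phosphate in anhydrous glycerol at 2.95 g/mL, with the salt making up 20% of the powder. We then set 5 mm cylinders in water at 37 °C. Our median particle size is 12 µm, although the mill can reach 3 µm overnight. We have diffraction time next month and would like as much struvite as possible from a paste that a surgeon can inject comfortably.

The word that matters is "anhydrous". Each struvite unit needs six waters from your bath, and fines seem to hinder their entry, even into cylinders that small. Overnight milling could leave you with mostly dittmarite as the product, since it needs just one water, and no better conversion.

Keep your present powder as the high-struvite reference. Mill a side batch to 3–4 µm in ethanol, dry it, and prepare a 3:1 coarse-to-fine blend without changing the salt or liquid content. Expect easier injection and better cohesion, but somewhat less struvite. Measure plateau force in the surgical syringe and reduce the fines as far as comfort allows.

Use your diffraction time on three- and seven-day specimens, quantifying struvite, dittmarite, newberyite and Mg3(PO4)2 by Rietveld refinement. Divide each weight fraction by its molar mass, then compare P/(P + 3R), where P totals the products and R is unreacted powder.

Experience beyond one recipe is lacking, so confirm the choice in replicate. Recheck stored syringes as well, because the force can climb severalfold within a month.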